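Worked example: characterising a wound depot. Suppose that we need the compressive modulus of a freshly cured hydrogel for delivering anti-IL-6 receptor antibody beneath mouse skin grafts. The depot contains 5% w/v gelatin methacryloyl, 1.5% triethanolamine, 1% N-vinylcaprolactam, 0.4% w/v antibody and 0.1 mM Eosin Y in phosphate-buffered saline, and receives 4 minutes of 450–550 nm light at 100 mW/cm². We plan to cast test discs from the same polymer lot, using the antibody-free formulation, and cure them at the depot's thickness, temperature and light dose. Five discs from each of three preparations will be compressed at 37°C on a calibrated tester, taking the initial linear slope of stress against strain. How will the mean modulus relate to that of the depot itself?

The modulus depends on polymer concentration and the extent of crosslinking. Gelatin methacryloyl supplies the network, Eosin Y absorbs light, triethanolamine generates radicals with it, and N-vinylcaprolactam assists polymerisation. Triethanolamine also raises the pH, saline affects chain interactions, and cooling allows gelatin to form helices. These secondary effects are shared by discs and depot. Matching thickness and light dose also largely matches light attenuation and oxygen inhibition, provided the surfaces are similarly exposed to air. That leaves the omitted antibody.

One concern is that antibody could bind eosin or consume reactive species, weakening the cure. At 4 mg/mL, however, IgG is only about 27 µM. Even allowing for dozens of oxidisable residues per molecule, these amount to a few millimolar at most, many of them buried, against roughly 100 mM triethanolamine. The dye is also already surrounded by 50 mg/mL of gelatin. Antibody would have to compete disproportionately well to change conversion much. An inhibitory stock additive could matter, but the stated formulation contains none.

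The antibody might instead act as a filler or extra crosslinker. It occupies only about 0.3% of the volume and carries no methacryloyl groups, so any reinforcement or incidental photochemical attachment should contribute little.

The mean disc modulus should therefore approximate that of the freshly cured depot, with any antibody effect probably within ordinary variation between preparations. The antibody-free discs are a reasonable stand-in, and their value can be reported as the initial compressive modulus at 37°C.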